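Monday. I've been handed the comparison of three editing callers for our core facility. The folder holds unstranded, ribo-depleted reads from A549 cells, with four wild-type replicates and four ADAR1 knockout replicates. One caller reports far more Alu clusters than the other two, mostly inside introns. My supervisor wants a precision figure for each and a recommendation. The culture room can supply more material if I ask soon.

The usual first move would be to score every call shared with the knockout as wrong. But that treats the knockout as editing-free, and these cells still have the ADAR2 gene. ADAR2 can hold cluster editing at close to half its normal level, largely in introns. I could end up ranking the most sensitive caller last for finding real events.

So my first request is for an ADAR1/ADAR2 double knockout, sequenced alongside the other two genotypes. Then I'll do the following for each caller.

1. I'll build clusters from pooled wild type, joining regions of one mismatch type within 100 nucleotides and initially requiring five sites. Unstranded reads mean counting both A-to-G and T-to-C. Isolated sites will need their own benchmark.
2. I'll put C-to-T and G-to-A through the same process and tune the thresholds until they make up only a few percent of retained clusters.
3. I'll recount identical intervals in every genotype, using E = G/(A+G) over reference adenosines, or C/(T+C) for T-to-C clusters. Poor coverage makes a cluster unevaluable.
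4. I'll score a cluster as true when 1 − E(double)/E(WT) reaches 0.85, false when it barely changes, and ambiguous otherwise. Precision comes from these labels, with ambiguous calls reported alongside.
5. I'll use the single knockout to calculate ADAR1 dependence, [E(WT) − E(single)]/[E(WT) − E(double)], keeping introns and UTRs apart. The remainder is what ADAR2 manages alone, which needn't equal its normal share.

Other groups don't all see a large residual, so I must check ours. My accepted clusters lack double knockout signal by definition, so I'll also call each knockout from scratch. The excess over control transitions should disappear in the double, and its size in the single tells me how much survives.

If the extra line falls through, I'll give precision bounds, counting unexplained persistent calls first as false and then as true.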